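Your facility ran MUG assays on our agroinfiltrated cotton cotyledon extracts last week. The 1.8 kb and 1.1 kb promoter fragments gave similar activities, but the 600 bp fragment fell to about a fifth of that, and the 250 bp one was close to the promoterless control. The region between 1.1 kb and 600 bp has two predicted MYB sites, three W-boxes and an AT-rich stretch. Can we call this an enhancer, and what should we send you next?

Not yet. For now, call it a positive regulatory region needed for full activity in this assay. An enhancer should also activate a minimal promoter, largely independently of orientation and position.

I'd send extracts from these constructs next, all in the same backbone and Agrobacterium strain:

1. Place the 500 bp region upstream of a minimal 35S promoter in both orientations, with the minimal promoter alone as the baseline. Adding a more distant or downstream placement tests position independence.
2. Delete the region from the 1.8 kb fragment, and also replace it with neutral DNA of equal length, to distinguish sequence from spacing.
3. Make truncations at roughly 950, 850 and 700 bp, adjusted to separate the motifs. Once you have narrowed the interval, mutate the candidate sites, since predicted motifs are often nonfunctional.
4. Repeat the 1.1 kb, 600 bp and promoterless constructs alongside them as references.

If cloning time is short, start with the first set. Aim for six plants per construct in each of three independent infiltrations, ideally with a co-delivered luciferase for normalisation. Keep harvest time and buffer as before, and ship on dry ice.

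W-boxes bind WRKY factors, which respond to wounding and bacteria, so infiltration itself could be driving some of this activity. Checking the native transcript and the wound marker GhWRKY40 in untouched, buffer-infiltrated and Agrobacterium-infiltrated cotyledons would help you judge that. If you used LBA4404 or Silwet L-77, which tend to raise both expression and the wound response in cotton, also repeat the 1.1 kb and 600 bp comparison using the gentler EHA105 with 0.01% Tween 20. A smaller fold difference would suggest that infection contributes.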